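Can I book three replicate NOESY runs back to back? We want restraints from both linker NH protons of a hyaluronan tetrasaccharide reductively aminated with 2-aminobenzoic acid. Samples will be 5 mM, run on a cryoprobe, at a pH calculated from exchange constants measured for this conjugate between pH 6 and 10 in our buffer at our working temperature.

Sensitivity is the usual worry, but 5 mM on a cryoprobe is ample. A calculated pH gives me more pause, because constants carry the habits of whatever they were measured on. Crystallisation rules for pure poly(lactic acid), for instance, assign the wrong crystal form once polyethylene glycol is blended in. For your linker, generic exchange rates suggest pH 7.5 to 8, whereas the reported optimum is 9.4, so anyone using them must screen well beyond their prediction.

That error requires constants borrowed from other molecules, however. Yours describe this conjugate under your conditions, and they cover the alkaline range. Prepare all three samples at the calculated pH and book the runs consecutively.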